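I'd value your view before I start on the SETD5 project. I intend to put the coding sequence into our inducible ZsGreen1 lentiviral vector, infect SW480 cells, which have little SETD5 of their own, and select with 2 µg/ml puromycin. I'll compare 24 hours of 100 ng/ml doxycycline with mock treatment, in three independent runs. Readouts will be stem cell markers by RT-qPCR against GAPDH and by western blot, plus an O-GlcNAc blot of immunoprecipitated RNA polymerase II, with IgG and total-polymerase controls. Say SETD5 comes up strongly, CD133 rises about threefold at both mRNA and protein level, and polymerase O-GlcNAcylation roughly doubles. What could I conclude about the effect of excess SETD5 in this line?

My first thought is that doxycycline induction relies on the host cell being largely indifferent to the drug and the induction machinery, and a mock comparison changes those along with SETD5. Would SW480 be indifferent? Doxycycline can inhibit mitochondrial translation and shift metabolism, which could reach both O-GlcNAc and stem markers. But those effects mainly appear at micrograms per millilitre, often over days, and this is 100 ng/ml for 24 hours. Both arms share the integrations, transactivator and puromycin history. I would not expect this dose, transactivator activation or a day of ZsGreen1 to triple CD133 and double polymerase glycosylation. An empty vector with and without doxycycline would be a cheap confirmation, and I expect it to be nearly flat.

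Next I wonder about GAPDH, which is a useful reference only where glycolytic gene expression holds steady. To create this result, it would have to fall about threefold in both RNA and protein within a day. That is unlikely for such an abundant, stable protein, and would show up with equal loading.

Finally, an O-GlcNAc blot of an immunoprecipitate assumes that the band belongs to the intended protein. Polymerase brings partners along, potentially including glycosylated SETD5. Its predicted mass of roughly 160 kDa is below the large polymerase subunit's 220 kDa or more, so I would use a low-percentage gel and check that the signal aligns with the total-polymerase band.

With those results, I would conclude that excess SETD5 raises CD133 mRNA and protein about threefold and roughly doubles Pol II O-GlcNAcylation in SW480 cells within 24 hours. I would leave open whether either effect is direct, whether the glycosylation causes the CD133 rise, and whether the cells behave more like stem cells. Those last two claims would need OGT perturbation and a functional assay such as limiting-dilution sphere formation.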